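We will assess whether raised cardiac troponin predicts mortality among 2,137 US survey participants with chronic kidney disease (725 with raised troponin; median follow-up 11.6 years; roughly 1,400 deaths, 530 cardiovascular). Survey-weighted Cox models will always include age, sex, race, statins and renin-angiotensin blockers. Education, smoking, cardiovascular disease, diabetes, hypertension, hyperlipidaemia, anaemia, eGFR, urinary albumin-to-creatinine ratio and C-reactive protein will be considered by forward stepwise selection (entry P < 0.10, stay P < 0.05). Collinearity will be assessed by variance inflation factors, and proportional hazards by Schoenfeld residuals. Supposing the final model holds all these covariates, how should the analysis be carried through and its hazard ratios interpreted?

We will fit the full model separately for all-cause and cardiovascular death, using the survey weights, strata and sampling units, and report each troponin hazard ratio with its 95% confidence interval beside the crude estimate. A ratio above 1, with an interval excluding 1, will mean that raised troponin predicts mortality independently of the included factors. A value of 1.8, for example, would indicate an 80% higher death rate at any given time among otherwise comparable surviving adults with chronic kidney disease. The cardiovascular ratio will be cause-specific, with other deaths censored. Both describe prognosis and carry no claim that troponin itself causes death.

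Stepwise selection could raise concern because it can discard real confounders and exaggerate the effects of the variables it keeps. Here it has discarded nothing, so the fitted model is identical to the one obtained by specifying every covariate in advance, and troponin is the exposure chosen beforehand. Nor are the data sparse. With roughly 20 to 25 parameters, we have around 60 deaths per parameter overall and more than 20 for the cardiovascular outcome. The selection procedure therefore gives no reason to discount the troponin estimate.

Variance inflation factors below about 5 will be accepted. If the Schoenfeld residuals show no material trend, one hazard ratio per outcome will summarise the whole follow-up; otherwise we will report ratios by period. Weighted cumulative incidence curves will show the corresponding absolute risks.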